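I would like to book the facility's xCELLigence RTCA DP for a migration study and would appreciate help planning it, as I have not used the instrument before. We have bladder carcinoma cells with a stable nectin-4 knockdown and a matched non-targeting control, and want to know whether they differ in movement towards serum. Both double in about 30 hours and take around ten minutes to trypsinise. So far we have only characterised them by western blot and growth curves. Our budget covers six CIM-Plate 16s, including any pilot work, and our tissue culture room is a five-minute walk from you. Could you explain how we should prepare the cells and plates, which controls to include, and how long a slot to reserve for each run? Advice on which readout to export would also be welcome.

Reserve about 26 hours per run, allowing two for setup and 24 for recording. I would use one plate for a pilot, three for independent repeats and keep two spare. In the pilot, test both lines at 20,000 and 40,000 cells per well, with and without serum, in duplicate.

Trypsin breaks junctions and CIM-Plates expose cells to serum immediately, which could hide any restraint nectin-4 exerts through cell contacts. To check, also pilot ordinary 6.5 mm inserts: settle 40,000 cells for 12 hours, serum-free on both sides, then transfer over serum. Stain spare controls for E-cadherin to confirm junctions. If only settled cells differ, continue with inserts.

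For CIM-Plates, starve subconfluent cultures overnight in 0.5% serum. Add 160 µl of medium containing 10% serum, or serum-free control medium, to the lower wells. Assemble without trapping bubbles, add 50 µl of serum-free medium above, equilibrate for an hour at 37 °C and read the background.

Meanwhile, trypsinise both lines identically, neutralise, wash and resuspend in serum-free medium. Carry the cells over in tubes, remix and add 100 µl per well. Let them settle for 30 minutes at room temperature, then record every 15 minutes.

For the main runs, use both lines with and without serum in quadruplicate. If the pilot signal is weak, try coating the membrane with 10 µg/ml fibronectin. Confirm knockdown and run a simple adhesion assay alongside, because impedance also reflects attachment and spreading, which nectin-4 could affect.

Export raw Cell Index for every well without normalising. Compare slope or area under the curve over a window fixed from the pilot, ideally ending by 16 hours to limit proliferation effects, counting each run as one replicate.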